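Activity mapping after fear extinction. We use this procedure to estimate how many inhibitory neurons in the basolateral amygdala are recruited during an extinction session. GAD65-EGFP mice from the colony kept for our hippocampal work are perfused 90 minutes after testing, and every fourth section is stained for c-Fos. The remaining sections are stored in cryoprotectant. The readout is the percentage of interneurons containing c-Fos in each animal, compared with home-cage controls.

1. Stain spare sections from several mice for CaMKII and interneuron markers. Although this line is interneuron-selective in cortex, roughly a third of its green basolateral amygdala cells appear to be principal neurons.
2. Divide CaMKII-positive green cells by green cells examined, ideally confirming with Slc17a7 and Gad1 probes. The expected share rests on thin evidence, so you need your own.
3. Include identity markers in the c-Fos stain, because activated principal neurons would otherwise count as recruited interneurons.
4. Report confirmed interneurons, principal neurons and unresolved cells separately, since their recruitment may differ.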